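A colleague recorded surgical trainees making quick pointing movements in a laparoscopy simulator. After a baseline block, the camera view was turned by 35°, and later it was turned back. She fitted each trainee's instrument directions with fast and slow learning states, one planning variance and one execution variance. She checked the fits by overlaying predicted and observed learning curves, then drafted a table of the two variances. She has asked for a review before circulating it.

The overlay cannot validate this table, because different noise models produce almost identical mean curves. Her fit assumes constant planning noise, yet the fast state appears to become noisier as it grows. If that happens here, she will attribute too much to unsteady hands and could understate fast planning variance severalfold.

I would ask for three changes.

First, refit by Kalman maximum likelihood with slow planning variance s² and fast planning variance s² + κ²(m_f² + P_ff), using the fast state's predicted mean and variance. Let execution noise enter both the movement and the subsequent correction.

Second, compare this with her original and with a κ = 0 model whose execution variance is σ² + λ²(previous error)². Support for scaling is modest, and AIC may barely separate the candidates. She should subtract each trainee's noise-free trajectory, calculate variance and lag-one autocovariance over moving 21-trial windows, and compare group averages with simulations treated identically. Planning noise lingers and lifts early autocovariance. Error-dependent execution noise provokes reversals, lowers it, and predicts a variance spike when the camera turns back.

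Third, if scaling wins, tabulate the fitted parameters and trial-averaged fast planning variance, which may include deliberate re-aiming.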